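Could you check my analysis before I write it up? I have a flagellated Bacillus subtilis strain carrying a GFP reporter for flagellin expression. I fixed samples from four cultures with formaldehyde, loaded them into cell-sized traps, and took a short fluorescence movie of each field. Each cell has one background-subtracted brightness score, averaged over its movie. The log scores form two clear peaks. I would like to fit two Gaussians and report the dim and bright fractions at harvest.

Your fit is the right analysis. Per-cell averages from tight traps become misleading when the score measures the motion of living swimmers. A confined cell can alternate between vigorous movement and long slow spells, so a low score may reflect only when it was filmed. In that case, you would follow each cell in sliding windows to see whether it stays slow.

Your cells were fixed before loading, and your score is reporter brightness. They cannot change expression state in the trap, so one average represents each cell.

Keep traps holding exactly one cell, and check that the bright cells do not saturate the camera. For each culture, fit two Gaussians to the individual log scores and overlay the fit on the histogram to confirm that it follows both peaks. The two weights are your dim and bright fractions. Report them for each culture, and obtain an interval by resampling cultures and then cells within them. Describe the result as the proportions of cells with low and high reporter signal at harvest.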